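Procedures can create the very species that they appear to discover. If its target cysteine is blocked, a dye can, given long enough, attach to a protein's amines instead. The resulting fluorescence is easily accepted as evidence of correct labeling.

Likewise, PCR of two splice variants lets long and short strands pair into looped hybrids, whose bands suggest further variants. The mechanisms differ, but in both cases ingredients combine in a way that the interpretation leaves out.

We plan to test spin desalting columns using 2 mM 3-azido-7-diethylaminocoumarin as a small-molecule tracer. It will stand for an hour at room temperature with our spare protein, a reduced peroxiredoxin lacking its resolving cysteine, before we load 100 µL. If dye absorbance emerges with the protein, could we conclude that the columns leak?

A tracer with a reactive group may join whatever it accompanies and be counted as free. Here the azide is the wandering label and the cysteine its unplanned target, so good columns could be rejected.

At millimolar concentration, this azide can modify the thiol within an hour, with no copper or alkyne. Before judging the columns:

1. Measure the eluted protein's intact mass, looking for both the sulfenamide at +230.27 Da (azide minus N₂) and sulfur loss at −32.06 Da.
2. Run vehicle-only and thiol-blocked samples, which should show neither peak.
3. Repeat the column test with the corresponding aminocoumarin as tracer.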